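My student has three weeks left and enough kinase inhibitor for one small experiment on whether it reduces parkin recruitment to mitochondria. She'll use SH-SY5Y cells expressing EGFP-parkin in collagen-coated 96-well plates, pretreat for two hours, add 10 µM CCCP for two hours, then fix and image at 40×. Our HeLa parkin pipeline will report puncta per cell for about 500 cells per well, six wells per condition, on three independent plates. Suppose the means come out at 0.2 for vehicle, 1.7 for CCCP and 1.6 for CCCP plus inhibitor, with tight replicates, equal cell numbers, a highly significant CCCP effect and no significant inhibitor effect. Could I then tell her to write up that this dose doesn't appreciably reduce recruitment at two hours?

A nonsignificant difference can simply reflect noise, but tight replicates across three independent plates should constrain the difference between 1.7 and 1.6 reasonably well. Equal cell numbers argue against selective loss of responding cells, and the rise from 0.2 shows that CCCP worked. None of those concerns undermines the result.

The size of the positive control is harder to dismiss. Puncta counting suits large, flat HeLa cells, where parkin-coated mitochondria can often be resolved as tens of objects. SH-SY5Y cells are smaller and rounder, with little cytoplasm, and depolarised mitochondria tend to gather beside the nucleus. At 40×, a pipeline tuned on HeLa could merge most of a cell's mitochondria into one or two objects, which would fit a mean of 1.7.

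If so, the count would reach its ceiling as soon as a cluster became detectable. The inhibitor could halve the parkin in that cluster and still leave one punctum. Tight replicates would not expose this, and the significant CCCP effect shows only that the assay separates recruitment from its absence. Alternatively, 1.7 could reflect a minority of cells with many well-resolved puncta, in which case counting might be adequate. The means cannot distinguish these situations, but the images can, without using more inhibitor.

Those numbers alone would therefore not justify the statement. That judgement is firm, although merging remains only a risk. Before spending the inhibitor, she should run a short CCCP-only time course to confirm that an intensity measure, such as the fraction of each cell's EGFP-parkin in bright clusters, resolves partial recruitment in unsaturated images. She should then run the experiment with that readout, and report no appreciable reduction only if its confidence interval across plates excludes a meaningful decrease.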